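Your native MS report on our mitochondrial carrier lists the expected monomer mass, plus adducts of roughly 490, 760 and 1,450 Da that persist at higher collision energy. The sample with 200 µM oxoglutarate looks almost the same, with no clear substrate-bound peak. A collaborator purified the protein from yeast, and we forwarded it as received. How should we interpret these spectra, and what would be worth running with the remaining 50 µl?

The spectra most likely show intact carrier with copurified lipids and possibly detergent or an additive, and they neither demonstrate nor exclude oxoglutarate binding.

The 1,450 Da adduct is very likely cardiolipin, which mitochondrial carriers bind tightly, often at three sites. The 760 Da species fits a phospholipid such as phosphatidylcholine. The 490 Da species is less certain: it could be the common additive cholesteryl hemisuccinate (CHS, 487 Da), a lysophospholipid or a detergent such as decyl or undecyl maltoside (483 and 497 Da), while DDM is 511 Da. Ask your collaborator for the full buffer and purification history, including CHS and added lipids.

A missing substrate peak is unsurprising. Carrier substrates generally bind weakly, and the energy needed to remove detergent readily strips them too. A small 146 Da shift can also hide among salt adducts. If CHS is present, its succinate group might also compete for the arginines that bind oxoglutarate, though it may simply sit on the carrier's surface.

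I would use the remaining sample in this order:

1. Spend about 20 µl on thermal shifts, which test binding in solution. If concentration allows, dilute to about 0.1 to 0.2 mg/ml for nanoDSF, or use the CPM assay at 1 to 2 µg per well if the carrier has buried cysteines. Compare no ligand, 1 and 10 mM neutralised oxoglutarate, a nonsubstrate control and a known inhibitor, if available. A clear melt supports folding, and a selective shift supports binding.

2. Use about 10 µl for lipid extraction and LC-MS/MS, alongside a buffer blank and a CHS standard, to identify the adducts.

3. Reserve 10 µl for native MS with a tight inhibitor, if one exists, at the lowest energy that resolves the protein. This is more promising than adding more oxoglutarate, which encourages nonspecific adducts.

Keep the rest in reserve, avoiding repeated thawing. If there is no melting transition, request fresh protein purified with cardiolipin present. If it melts but does not shift, oxoglutarate could still be a substrate, and the deciding experiment is labelled oxoglutarate exchange in preloaded proteoliposomes. If there is no shift and CHS is confirmed, also retest binding on a batch purified without CHS from solubilisation onward.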